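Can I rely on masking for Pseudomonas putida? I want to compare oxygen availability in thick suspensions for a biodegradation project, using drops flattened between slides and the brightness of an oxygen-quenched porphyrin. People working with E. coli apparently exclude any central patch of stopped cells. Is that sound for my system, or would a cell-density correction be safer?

Outline any packed, nonswimming patch in bright-field, frame by frame, and convert only the motile region. Unmasked E. coli cores look dim and add oxygen that isn't there, and your species and dye may do likewise. Masking keeps those pixels out, though I wouldn't promise that it beats a good density correction. To qualify, a correction must return zero for two sealed, deoxygenated dye samples in your chamber, one cell-free and one with settled cells as crowded as the patch. Meanwhile, use the mask and label the patch inferred anoxic.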